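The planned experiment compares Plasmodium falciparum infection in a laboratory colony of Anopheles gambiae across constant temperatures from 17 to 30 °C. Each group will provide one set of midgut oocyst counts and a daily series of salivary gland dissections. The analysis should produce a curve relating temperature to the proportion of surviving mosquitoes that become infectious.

Oocysts almost always lead to gland sporozoites at moderate temperatures, but above 28 °C this conversion falls steeply. Equating the two would inflate our 30 °C estimate about sevenfold. We will therefore jointly fit midgut and gland data, modelling gland prevalence as O × C × F(t). Oocyst prevalence O, conversion C and the completed fraction of successful infections F(t) will each vary separately with temperature. Dissections will continue to a plateau, which should equal O × C. Support for the hottest value is limited, so we will replicate that feed.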